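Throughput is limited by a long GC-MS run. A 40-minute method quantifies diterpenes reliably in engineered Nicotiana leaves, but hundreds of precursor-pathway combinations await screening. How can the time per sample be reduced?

Compress the oven programme around the diterpenes, which can often bring the run down to 10 to 15 minutes on the existing column. For a 30 m, 0.25 mm low-polarity column, try helium at 1.2 mL/min, one minute at 60 °C, 40 °C/min to 200 °C, 15 °C/min to 280 °C, then 40 °C/min to 310 °C and a three-minute hold, within the column's limit. Keep that hold, because leaf waxes and sterols otherwise appear in later runs.

Cooling then becomes a substantial part of each cycle. Split injection, if sensitivity permits, lets you start at around 150 °C and saves time at both ends. Use selected ion monitoring for known products, with at least ten points across each peak, or retain full scan if new products matter.

Check the fast method by running about 20 extracts both ways, spanning low to high yields. Confirm that the rankings agree, isomers remain resolved and a blank after the richest extract is clean. If peaks merge, slow only the ramp where they elute.

Include full scans of leaves expressing the precursor genes without the synthase. In N. benthamiana, HMG-CoA reductase (HMGR), especially the truncated form, can raise a host compound that nearly coelutes with taxadiene on HP-5ms and shares m/z 122 and 272, mimicking a gain. If taxadiene is a target, check that both methods separate them, and monitor m/z 218 and 203 to flag the interferent.

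For greater speed, a 20 m, 0.18 mm column preserves resolution but overloads more easily, while backflushing shortens the final hold if the hardware is available. Include an internal standard and a reference construct in every batch, and reserve the 40-minute method for confirming the best combinations.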